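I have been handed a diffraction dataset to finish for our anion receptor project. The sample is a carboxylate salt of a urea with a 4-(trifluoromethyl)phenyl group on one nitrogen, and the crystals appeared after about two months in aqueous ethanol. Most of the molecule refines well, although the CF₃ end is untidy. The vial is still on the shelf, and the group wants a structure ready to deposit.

My instinct is to split the fluorines, but weeks in wet ethanol can turn such a CF₃ into COOH, and restraints would hide that. Precedent is slim, so I should test it. I will omit the fluorines and inspect the difference map. Two peaks about 123° apart around a planar carbon indicate carboxyl, whereas three peaks or a ring suggest CF₃. I also need high-resolution negative electrospray spectra of the mother liquor and washed crystals, looking for a loss of 23.998 Da. I will model disorder only if fluorine is supported.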